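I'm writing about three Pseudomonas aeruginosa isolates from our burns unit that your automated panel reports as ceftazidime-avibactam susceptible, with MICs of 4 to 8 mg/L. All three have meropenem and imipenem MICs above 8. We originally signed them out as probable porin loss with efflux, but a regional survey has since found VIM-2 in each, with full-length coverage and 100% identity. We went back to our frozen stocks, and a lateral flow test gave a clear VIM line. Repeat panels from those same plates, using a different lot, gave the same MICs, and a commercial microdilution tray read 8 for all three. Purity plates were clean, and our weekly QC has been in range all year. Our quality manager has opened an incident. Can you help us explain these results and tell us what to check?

These are most likely true VIM-2 producers that test susceptible in standard media. Avibactam does not inhibit VIM, but the enzyme needs zinc, and both panel and microdilution broths may supply too little for some strains to show resistance. Routine QC won't reveal this. VIM-2 also hydrolyses ceftazidime relatively inefficiently, so modest expression can leave MICs this low. Agreement across two lots and microdilution argues against a panel fault, and the intact sequence and VIM line argue against a broken or lost gene.

Check metallo-enzyme activity first, using imipenem with and without EDTA or the EDTA-modified carbapenem inactivation method. Also compare ceftazidime alone with the combination. Similar MICs would fit VIM, while a large drop with avibactam suggests an additional enzyme such as derepressed AmpC.

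If the enzyme is active, repeat the MICs in replicate with and without added zinc sulfate at several concentrations from 0.07 to 0.17 mM, including QC strains and growth controls. A rise supports zinc limitation, though no change doesn't exclude VIM. Supplemented media are unvalidated, so don't report those MICs. Reference broth microdilution may also read susceptible, but if it reads clearly resistant without added zinc, please send us the isolates, lot numbers and instrument reports.

Meanwhile, amend the reports to include VIM, suppress or override the susceptible result under your policy, and have the patients' treatment reviewed, since response to ceftazidime-avibactam is uncertain. Tell infection control today, since three cases in a burns unit suggest transmission or a shared water source, and ask the survey team to compare the genomes.

For the incident, I would record a limitation of inferring mechanism from MICs. The corrective action is to test carbapenem-resistant P. aeruginosa for carbapenemases regardless of ceftazidime-avibactam susceptibility. Use ceftolozane-tazobactam resistance as the trigger if you need to limit numbers, but always test before ceftazidime-avibactam treatment.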